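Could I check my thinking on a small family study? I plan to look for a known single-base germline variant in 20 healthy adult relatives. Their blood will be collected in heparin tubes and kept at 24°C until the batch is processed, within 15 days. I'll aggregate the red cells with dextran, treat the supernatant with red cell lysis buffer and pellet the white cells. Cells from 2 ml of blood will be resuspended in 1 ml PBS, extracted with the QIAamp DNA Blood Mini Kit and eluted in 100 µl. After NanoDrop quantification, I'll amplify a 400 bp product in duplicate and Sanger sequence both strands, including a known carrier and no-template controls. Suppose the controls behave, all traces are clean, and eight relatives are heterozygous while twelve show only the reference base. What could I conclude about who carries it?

You could conclude that the eight are heterozygous carriers and the other twelve don't carry that variant. My one hesitation would be the 15 days at 24°C, since dying white cells will break down some of their DNA. But that would only matter if hardly any templates still spanned your 400 bp target. Two millilitres of blood starts with roughly ten million white cells, so even heavy losses should leave plenty, and fragmentation won't favour one allele or rewrite the base. Severe degradation would show up as weak or failed reactions. With duplicate amplifications, clean reads on both strands and controls behaving, you can report those genotypes.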